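A treatment can kill a specimen and still spare the small part of it that a measurement needs.

Tissue fixed in formalin and embedded in wax is often stained with antibodies to find a fluorescent protein presumed to have gone dark. Yet strongly expressing cells can still glow unaided, probably because a fraction of a plentiful protein is enough.

Likewise, a brief dip in near-boiling water kills nematodes and, for unknown reasons, removes most of their gut's background glow. Fluorescent proteins anchored in membranes generally stay bright and in place, although soluble ones fare badly. In both cases, the specimen's fate is a poor guide to the signal's.

**Exercise**

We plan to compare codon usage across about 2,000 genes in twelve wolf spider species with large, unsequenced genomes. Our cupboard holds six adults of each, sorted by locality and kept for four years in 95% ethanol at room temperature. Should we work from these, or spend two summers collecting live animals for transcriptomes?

**Solution**

The only reason to collect again is an untested belief about what storage has done. Such beliefs tend to undervalue a sample when detection needs just a remnant. Here ethanol corresponds to the wax or hot water, and overlapping RNA fragments to the remaining glow. Writing them off could waste two summers. The protection is different, though, and probably comes from dehydration, so the yield can't be inferred from microscopy.

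Start with the cupboard. Spiders stored this way for years can give thousands of shared single-copy genes and roughly 90% recovery of BUSCOs, a benchmark set of conserved genes. Keep vouchers and pilot a few animals. Blot each dry, grind it whole over liquid nitrogen, and extract in 900 µl of TRIzol with 8 µl of glycogen. Amplify cDNA with a low-input protocol, sequence and assemble. Collect afresh only for species that repeatedly fail.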